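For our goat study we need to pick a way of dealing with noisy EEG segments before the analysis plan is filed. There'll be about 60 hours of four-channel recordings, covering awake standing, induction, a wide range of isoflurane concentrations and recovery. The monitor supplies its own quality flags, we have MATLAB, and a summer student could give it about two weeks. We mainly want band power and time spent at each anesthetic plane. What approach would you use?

I'd use simple automatic rejection rules in MATLAB, checked against a sample scored by hand. That is reproducible and fits into two weeks. Treat the monitor's flags as one input, since they may have been tuned on humans.

Keep the raw files, filter a copy at about 0.5 to 45 Hz, and cut it into 2 second epochs. Flag each channel for clipping, disconnection, abrupt jumps, extreme amplitude and excess 30 to 45 Hz power from muscle, checking for the first two before filtering. Start with an amplitude limit around 300 to 500 microvolts and adjust it against your traces. The main trap is that real EEG changes enormously with depth, so a tight limit discards slow waves and bursts, while a careless flatline rule discards suppression. Define disconnection by lead-off flags or a truly constant signal.

Have the student spend two days learning, three scoring about three hours of short clips drawn from every goat and stage, and the rest tuning and testing. Tune on half the goats and test on the others, aiming to catch roughly 90% of artifacts while keeping 90% of clean epochs in each stage. Score a subset yourself to check agreement. Expect the heaviest losses while awake and recovering, from chewing and movement.

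Calculate Welch band power from clean epochs in one minute windows, requiring at least half of each to be clean, and report burst suppression separately. For time at each plane, keep the original timeline, bridge gaps under about 30 seconds when the plane matches on both sides, and call the rest unclassified. Simply deleting them would undercount light planes.

If the monitor's flags perform equally well on your scored sample, including heavily suppressed clips, just use those. SedLine sometimes flags heavy suppression as artifact in dogs, which may not apply to your monitor or goats but would undercount the deepest plane. If neither method works well in awake goats, review those periods by hand. I'd skip ICA with only four channels. In the plan, specify the tuning procedure, reporting of losses by stage, and a rerun with stricter and looser thresholds.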